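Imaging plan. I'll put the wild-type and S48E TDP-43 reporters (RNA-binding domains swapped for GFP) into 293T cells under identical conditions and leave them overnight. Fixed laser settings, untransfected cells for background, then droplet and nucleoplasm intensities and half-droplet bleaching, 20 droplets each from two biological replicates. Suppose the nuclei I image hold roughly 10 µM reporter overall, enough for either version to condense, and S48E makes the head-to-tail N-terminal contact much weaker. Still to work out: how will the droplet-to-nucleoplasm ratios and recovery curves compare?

S48E should give a lower droplet-to-nucleoplasm ratio and faster half-bleach recovery than wild type. Head-to-tail contacts link reporters into chains, multiplying the interactions among their C-terminal regions. Weakening them raises the concentration needed to condense, leaving more reporter in the nucleoplasm, and loosens the droplet network, so bleached and unbleached molecules mix sooner.

Could unequal expression produce the difference instead? The imaged nuclei hold roughly 10 µM of either reporter, above both thresholds. In that range, modest differences in amount mainly change droplet size and number, with much less effect on each phase's concentration or on mobility. For similarly sized droplets, the lower contrast and quicker recovery will reflect weaker self-assembly.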